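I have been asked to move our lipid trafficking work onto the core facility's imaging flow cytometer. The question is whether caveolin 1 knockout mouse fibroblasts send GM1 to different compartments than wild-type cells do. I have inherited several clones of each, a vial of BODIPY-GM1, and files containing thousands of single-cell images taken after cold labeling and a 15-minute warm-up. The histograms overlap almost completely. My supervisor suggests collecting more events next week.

More events would only sharpen my measurement of a stage at which the genotypes should agree. Caveolae bud slowly, so early uptake probably reflects other routes. Whatever instrument I use, the cells need hours of surplus lipid for the sorting defect to develop. Simply waiting longer after the cold pulse would not supply that surplus.

1. I will incubate attached cells with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, without removing the probe at any point.
2. I will wash and chase for 1 hour at 37 °C in probe-free medium, with 20 nM LysoTracker Deep Red added near the end.
3. I will detach gently and promptly acquire live, focused single cells. Detachment can disturb caveolae and rounding crowds organelles, so I will also image attached sister cultures.
4. For each cell, I will compute background-corrected BODIPY intensity in the LysoTracker mask divided by whole-cell intensity. Offsetting one channel by more than a punctum's width will estimate chance overlap.
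5. I will record total fluorescence as retained probe.
6. I will include cold-binding and 15-minute samples, expecting both to match between genotypes.

Loaded knockouts should retain more lipid, concentrate it in lysosomes, and largely lose the perinuclear pool. I need a marker before calling that pool Golgi.

If they do, I will rule out a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and looking for inclusions with 0.5 µM Nile red. Thin-layer chromatography of the probe and a cathepsin substrate should show similar metabolism and lysosomal function in both genotypes.

Reports from other groups conflict, and the evidence is mostly descriptive, so I must check this across our clones, ideally with caveolin 1 restored. Even a clear result will not separate dose from duration or tell me what happens in animals.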